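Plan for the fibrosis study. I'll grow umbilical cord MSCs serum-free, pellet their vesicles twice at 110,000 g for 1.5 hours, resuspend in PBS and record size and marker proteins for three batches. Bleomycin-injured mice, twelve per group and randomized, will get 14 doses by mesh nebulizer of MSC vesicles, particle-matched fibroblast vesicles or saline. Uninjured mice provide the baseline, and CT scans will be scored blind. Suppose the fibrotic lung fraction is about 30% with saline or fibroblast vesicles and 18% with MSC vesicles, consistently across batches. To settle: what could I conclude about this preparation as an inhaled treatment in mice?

Let's put the numbers up first. We go from 30% to 18%, a drop of 12 percentage points, or 40% in relative terms. Saline accounts for the nebulization procedure, and the fibroblast group shows that inhaling the same number of just any vesicles is not enough.

Could the mesh damage the vesicles? Some loss or deformation is possible, but they are roughly 100 nm across and pass through holes several micrometres wide, so wholesale destruction is unlikely. More importantly, we measured the benefit after nebulization. Damage might have reduced potency, but it cannot undo the finding that the delivered material worked. Characterizing collected aerosol would matter for claiming that intact vesicles are responsible, or for specifying their delivered dose.

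We might also wonder about proteins that pellet alongside the vesicles. Serum-free culture and a second spin reduce these without eliminating them. They could contribute, but they are part of the preparation we are testing, so they limit only our account of the mechanism.

We can conclude that this nebulized MSC vesicle preparation reproducibly reduces CT-measured fibrotic lung fraction in bleomycin-injured mice by about 40%, outperforming both saline and particle-matched fibroblast vesicles. That supports its efficacy as an inhaled treatment in this model. We would describe it as limiting fibrosis development if dosing starts during early inflammation, or as treating established injury if dosing starts later. Histology or hydroxyproline would confirm how much of the CT improvement reflects less collagen.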